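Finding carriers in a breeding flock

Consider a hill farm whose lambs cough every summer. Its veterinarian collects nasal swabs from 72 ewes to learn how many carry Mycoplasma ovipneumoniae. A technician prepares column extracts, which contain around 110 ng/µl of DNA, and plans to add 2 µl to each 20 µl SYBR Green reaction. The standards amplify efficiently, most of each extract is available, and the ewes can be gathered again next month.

A swab from a sheep's nose gathers mostly mucus, debris and host cells. The resulting extract can suppress PCR even after column purification, while clean standards behave perfectly. Background DNA is a plausible but unproven cause. Using full-strength extract seems the most sensitive choice, yet a tenfold dilution costs only about 3.3 cycles and may remove a far longer delay. It can therefore multiply the number of positives severalfold.

Begin with the sampling site, since nasal swabs can miss most carriers even after dilution. At the next gathering, sample the nasopharynx, which yields more target with less background and inhibition. Pass a long swab ventromedially through one nostril, using the distance to the inner corner of the eye as a depth guide.

Next, measure the DNA input. The planned 220 ng exceeds the rough warning level of 200 ng per reaction, although no cutoff is validated.

Amplify all 72 extracts neat and at 1:10. A ewe is positive if either well amplifies with the correct melt peak. Where both do, calculate ΔCq = Cq(1:10) − Cq(neat). This should match the magnitude of the standard curve's slope, about 3.3, and clearly lower values reveal inhibition.

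Choose the working dilution by comparing dilution-only with neat-only positives, because ΔCq omits the extracts that failed outright. For inhibited samples, multiply the diluted well's quantity by ten, and check for residual inhibition with a further dilution or a spike.

Verify a subset, including negatives, by conventional 16S or nested rpoB PCR followed by sequencing. A 16S band alone may come from related mycoplasmas. Describe the nasal findings as detectable shedding.

Evidence for the size of the gain is slight, and it may vary between kits and assays. If no ewe is rescued and ΔCq sits near 3.3, neat extract is the better template.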